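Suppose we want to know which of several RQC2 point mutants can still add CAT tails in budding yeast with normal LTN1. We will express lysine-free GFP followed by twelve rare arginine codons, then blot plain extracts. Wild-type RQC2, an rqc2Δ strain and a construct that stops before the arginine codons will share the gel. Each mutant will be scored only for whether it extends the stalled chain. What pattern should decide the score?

A hasty reading would see nothing near the wells and wrongly discard this reporter as a failure. Working through the origin of each signal shows why it suits the job.

First, the ribosome stalls at the rare codons, leaving an unfinished GFP chain. Ltn1 would normally mark that chain for degradation on its lysines, but this chain has none. Next, Rqc2 adds alanine and threonine residues. Because the tails vary in length, the products form a smear just above the monomer position.

Aggregation is a further event, and this reporter shows no aggregates in plain extracts of wild-type cells. If aggregates were the readout, that would be a reason to try a different design, such as lysine-free Protein A ZZ on a ribozyme-cleaved mRNA. Here the score depends only on extension, which the GFP reporter does show.

So check that the short smear appears with wild-type RQC2 and is missing from both the deletion and the early-stop control. Then keep the GFP reporter and score each mutant by that smear.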